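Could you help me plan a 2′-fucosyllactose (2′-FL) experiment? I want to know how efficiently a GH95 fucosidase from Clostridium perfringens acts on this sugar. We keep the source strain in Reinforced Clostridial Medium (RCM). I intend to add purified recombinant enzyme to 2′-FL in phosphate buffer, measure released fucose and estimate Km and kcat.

The usual way to ask whether C. perfringens handles 2′-FL is to score growth in glucose-free RCM, and its flaw is that capable strains can look negative. Those strains consume the sugar in yeast-Casitone medium, so a culture negative needs retesting there with substrate loss measured. If it stays negative, an intact GH95 gene argues for further media mainly when you find a secretion signal or a fucosyllactose transporter, having looked for both.

You, however, are putting purified enzyme in buffer. Nothing has to grow, and no membrane separates enzyme from substrate. The broth holding your source strain has no bearing on the measurement, so ordinary kinetics will answer your question.

1. Measure the enzyme concentration, and fix the pH and temperature for all reactions.

2. Prepare a fucose standard curve in the reaction buffer. A fucose dehydrogenase assay, read as NADH or NADPH formation at 340 nm, is convenient.

3. Run a pilot time course. Choose an enzyme amount and sampling times that give linear product formation with less than about a tenth of the substrate cleaved. Confirm that doubling the enzyme doubles the rate.

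4. Set up about eight 2′-FL concentrations in triplicate, spanning roughly one fifth to five times your preliminary Km. Include enzyme-free blanks at each concentration, because the substrate may contain free fucose.

5. Stop timed samples by heating, having confirmed that this inactivates the enzyme. Measure fucose, subtract the blanks and calculate initial rates.

6. Fit v = Vmax[S]/(Km + [S]) by nonlinear regression, where [S] is the 2′-FL concentration, and inspect the residuals. Divide Vmax by the molar concentration of active sites to obtain kcat.

Go ahead with the buffer assay as planned, and report both constants with their confidence intervals and reaction conditions.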